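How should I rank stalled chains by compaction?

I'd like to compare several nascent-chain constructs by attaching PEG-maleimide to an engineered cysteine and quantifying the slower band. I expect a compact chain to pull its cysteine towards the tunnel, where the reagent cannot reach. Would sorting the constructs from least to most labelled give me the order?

Each band reflects both the cysteine's exposure and how well that construct labels when fully exposed. For SecM in cell extract, this ceiling can be about half as high in extended chains as in compact ones, which turns your ranking upside down.

Move a single cysteine inward from about 45 to 20 residues from the P-site, rechecking ceilings and positions for other systems. This is advised, though not formally benchmarked against one-site measurements. Find where each construct sinks well below its own ceiling and stays there. Rank the most distant drop as most compact.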